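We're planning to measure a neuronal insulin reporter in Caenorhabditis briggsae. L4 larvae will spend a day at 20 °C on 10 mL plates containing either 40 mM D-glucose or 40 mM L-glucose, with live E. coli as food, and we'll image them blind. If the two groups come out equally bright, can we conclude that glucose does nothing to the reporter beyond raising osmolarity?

Your only reference group receives a substantial dose of something presumed inactive. Whenever that presumption fails, two working treatments can look like two that do nothing. Infection researchers meet this when they dissolve drugs in DMSO and polyethylene glycol: the solvents themselves curb bacteria and inflammation in mice, so a useful drug seems to add little.

L-glucose could be your solvent. Although it isn't metabolized, it keeps glucose's chemical reactivity, and in C. elegans both forms lower a neuronal insulin reporter at 40 mM, whereas sorbitol doesn't. I can only suspect the same in C. briggsae, but if it holds, you would dismiss a real response.

So equal brightness would leave the question open, because L-glucose can't be your only osmotic control. Add water and equimolar sorbitol from the start, spreading 400 µL of water or 1 M stock per plate and drying for a day before seeding. Test each glucose directly against sorbitol, and repeat on killed bacteria. If all three solutes shift the signal equally from water, osmolarity is likely. If only the glucoses do, the evidence favors an action of glucose that doesn't require its metabolism.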